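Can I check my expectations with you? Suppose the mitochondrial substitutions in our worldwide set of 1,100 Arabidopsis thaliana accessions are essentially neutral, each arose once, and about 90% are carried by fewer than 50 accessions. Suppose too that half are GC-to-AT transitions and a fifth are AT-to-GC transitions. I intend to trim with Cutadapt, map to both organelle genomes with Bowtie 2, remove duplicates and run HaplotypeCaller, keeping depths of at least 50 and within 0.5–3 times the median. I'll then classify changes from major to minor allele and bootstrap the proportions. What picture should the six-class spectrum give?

The step that deserves a calculation is treating the major allele as ancestral. Wherever a derived allele has spread to more than half the accessions, you will score the change backwards, exchanging GC-to-AT with AT-to-GC. If a fraction e of sites is reversed, your 50% becomes 50 − 30e and your 20% becomes 20 + 30e. Moving each by even five percentage points would require about one site in six to be reversed.

Your frequencies make that unlikely. Under a simple neutral model, the chance that the minor allele is ancestral is about equal to its frequency. That is under 4.5% for alleles in fewer than 50 of 1,100 accessions, and far lower for singletons and doubletons. Allowing roughly 1% reversal among the rare 90% and 20–30% among the remainder gives about 3–4% overall, shifting each transition class by around one point. Population structure and linkage make this estimate rough, but even reversing the entire common tenth would shift them by only about three points.

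Another possible distortion comes from reads of plastid or nuclear origin, particularly the large mitochondrial insertion on chromosome 2. Mapping to both organelles handles most plastid reads, and your depth limits remove the more anomalous regions. Nuclear copies are normally well outnumbered by mitochondrial ones, so they should appear as low-fraction alleles and rarely change an accession's consensus base.

You should therefore recover essentially the spectrum you supposed. GC-to-AT will dominate at roughly 49%, AT-to-GC will be near 21%, and the four transversion classes will share the remaining 30%, giving a transition-to-transversion ratio of about 2.3, which reversal cannot alter. The bootstrap intervals will not include the slight directional bias, but it is too small to change the picture.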